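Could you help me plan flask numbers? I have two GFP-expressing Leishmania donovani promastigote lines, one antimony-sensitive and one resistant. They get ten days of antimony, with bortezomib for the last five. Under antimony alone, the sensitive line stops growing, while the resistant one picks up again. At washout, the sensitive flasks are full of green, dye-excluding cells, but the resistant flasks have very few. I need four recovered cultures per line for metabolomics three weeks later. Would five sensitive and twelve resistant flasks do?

You may need the larger batch for the sensitive line. Dye exclusion shows an intact membrane and GFP shows retained protein, and arrested cells can keep both without ever dividing again. Meanwhile, a few competent cells can refill an apparently empty flask. Your staining could therefore rank the lines backwards.

1. Pilot regrowth in independent cultures of both lines, with antimony-only controls. Use your exact doses and timing, since simultaneous and sequential dosing can stain alike yet recover differently.
2. Record absolute viable counts at washout. Percentages of each line's own control hide differences in baseline survival.
3. Wash the cultures into drug-free medium and inspect them weekly for motile, multiplying cells. For each condition, estimate p as the number regrown by day 21 divided by the number started, and attach a binomial interval.
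4. Choose the smallest flask number n for which P[Binomial(n, p) ≥ 4] reaches your required confidence. Simply starting 4/p flasks leaves a large risk. At p = 0.25, those 16 flasks succeed only about 60% of the time, whereas 25 give 90% confidence and 29 give 95%.
5. If you cannot pilot, provisionally assume 20–25% recovery for the arrested sensitive line and about 90% for the resistant one. For 90% confidence, that means 25 to 32 sensitive flasks and five resistant flasks. Repeat the calculation with lower rates to see your risk.
6. Check that the controls regrow and that positive cultures survive passage. Keep the negatives for several more weeks, since recovery can be late, and report them as "no regrowth by day 21" rather than sterile.

Those provisional rates rest on thin evidence and cannot be credited to resistance alone, so replace them with your own as soon as possible. Do not carry them over to other drugs or to intracellular amastigotes.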